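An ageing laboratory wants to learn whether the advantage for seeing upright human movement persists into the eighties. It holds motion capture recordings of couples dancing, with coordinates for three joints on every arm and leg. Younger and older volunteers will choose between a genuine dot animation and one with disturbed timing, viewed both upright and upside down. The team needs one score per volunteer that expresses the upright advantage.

Write the recorded position of joint j on limb l as x(l, j, t). Scrambling displays x(l, j, t + d), so the design depends on how the offsets d are allocated.

If d depends only on the limb, shoulder, elbow and wrist all come from the same instant. Each arm remains a real arm. Both alternatives probably look human and suffer similarly from inversion, so expect equal thresholds even in young volunteers, leaving no advantage to compare across ages.

The offset must therefore vary within limbs. Show three limbs and no head in all figures. For duration S, about 1.5 seconds, and strength k, draw three offsets between −kS/2 and +kS/2. Permute them afresh over each limb's joints. All limbs now share one mean offset, but only the target should look human, a cue that inversion weakens.

Find k at 75 percent correct in each orientation. The score is k(inverted)/k(upright), and roughly two is a reasonable starting expectation. Dancing and older viewers go beyond the available evidence, so pilot both allocations in each age group.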